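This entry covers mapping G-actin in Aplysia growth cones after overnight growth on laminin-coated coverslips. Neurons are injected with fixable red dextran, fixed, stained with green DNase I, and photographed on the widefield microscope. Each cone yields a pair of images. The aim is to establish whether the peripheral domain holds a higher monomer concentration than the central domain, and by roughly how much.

1. **Reserve sister coverslips before fixing anything.** DNase I also marks mitochondria and filament pointed ends, which dividing by dextran cannot remove. Allow two groups of about twelve cones per condition, and repeat across cultures.
2. **Fix one group in formaldehyde, then permeabilize.** This preserves total signal. Image dextran in one fixed cell before and after permeabilization, since modest uniform loss is harmless but regional loss distorts ratios.
3. **Permeabilize the other group alive.** This is the essential step, because monomer can leave only while unfixed. Apply 1% Triton X-100 for 3–5 minutes in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, and 4% PEG 35,000, with 10 µM each of phalloidin and taxol to preserve the cytoskeleton. Adjust the buffer beforehand to about 1000 mOsm with salts and sucrose. Wash once, then fix.
4. **Treat both alike afterward.** Use 5 µg/mL DNase I, identical imaging settings, and background subtraction, because intensities will be compared directly.
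5. **Calculate enrichment in fixed-first cones.** Mask pixels with negligible dextran and take R = DNase I/dextran. Then E = R(periphery)/R(center) cancels loading.
6. **Calculate each region's residual fraction.** Use f = mean DNase I after live extraction / mean DNase I after fixing first. Extracted cells have no dextran to divide by.
7. **Always interpret E with f.** The residual tends to peak centrally, where mitochondria gather probe and displace dextran, so E probably understates enrichment. This pattern is thinly documented, so check yours. If f peaks peripherally, the enrichment could be spurious.
8. **Show corrected values only beside uncorrected ones.** R × (1 − f) estimates relative soluble G-actin, with uncertainty from bootstrapping both groups. It is unvalidated and presumes complete monomer removal with other binding sites intact. It does not tell you how much actin is competent to polymerize.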